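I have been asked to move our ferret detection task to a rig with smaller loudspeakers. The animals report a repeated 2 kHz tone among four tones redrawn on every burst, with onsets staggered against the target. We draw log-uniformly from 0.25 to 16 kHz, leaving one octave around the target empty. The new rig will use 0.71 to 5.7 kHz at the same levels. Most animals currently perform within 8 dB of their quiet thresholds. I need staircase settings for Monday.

My usable width falls from five octaves to two, so nearby energy rises by 10 log10(5/2), or 4 dB. But that assumes the target will still stand out. With every masker tone in its neighborhood, easy segregation may disappear, and masking can reach on-frequency levels even though the gap stays empty. Animals near quiet have the most to lose.

I will therefore allow for a rise of about 20 dB in both starting level and ceiling, within safe limits. That figure rests on limited human evidence, so I need to check it in ferrets.

First I will measure each animal's quiet threshold on the new rig. Then I will run four tones within a third of an octave of 2 kHz, keeping the usual level and timing. That threshold becomes my first estimate for the narrow range. On the old rig, I will interleave both ranges and add a condition matched in tones per octave to separate bandwidth from density. If the animals converge on similarly high thresholds, I should not assume they have forgotten the task.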